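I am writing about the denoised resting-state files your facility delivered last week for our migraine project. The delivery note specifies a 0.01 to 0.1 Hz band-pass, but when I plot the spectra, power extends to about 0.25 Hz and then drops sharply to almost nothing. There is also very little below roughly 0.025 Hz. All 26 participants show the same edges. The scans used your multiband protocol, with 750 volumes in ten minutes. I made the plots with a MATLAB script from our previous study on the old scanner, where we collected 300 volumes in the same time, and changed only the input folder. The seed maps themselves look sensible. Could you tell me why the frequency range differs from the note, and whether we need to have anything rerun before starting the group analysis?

The most likely explanation is that we filtered the files with the wrong repetition time. The note records the intended band, whereas a correctly scaled spectrum shows what was actually applied. Your previous study had a TR of 2 seconds (600 seconds over 300 volumes), and the new one has a TR of 0.8 seconds. A 0.01 to 0.1 Hz filter built for a 2 second TR and applied to your data gives exactly 0.025 to 0.25 Hz.

That would be our error, provided your script reads the TR from the files. An old TR in the script would not explain the plots by itself, because it would shrink the frequency axis by 2.5, putting the edges of correctly filtered data at 0.004 and 0.04 Hz.

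- Please check which TR the script actually uses. Its full frequency axis should end at 0.625 Hz for these data.
- If it ends there, the filter is wrong, and we should rerun denoising for all 26 from the unfiltered data and check the new spectra. Refiltering cannot restore the lost slow frequencies.
- If it ends at 0.25 Hz, the script is using the old TR, and the drop may simply be the end of the plot. Set the TR to 0.8 and replot before judging. If there is still no drop above 0.1 Hz, the stated filter was not applied, and we should compare your files with the unfiltered versions.

Please hold the group analysis and send us the script and one spectrum, so we can compare them with our filter log. Seed maps can look sensible with either band.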